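A histologist seeing few neurons after Golgi-Cox staining, a weeks-long soak in metal salts, would naturally try warmth to speed penetration. But thawed, unfixed brain digests itself when warm, and ice water works better. I take from this that a step meant to build signal also gives the specimen time to decay.

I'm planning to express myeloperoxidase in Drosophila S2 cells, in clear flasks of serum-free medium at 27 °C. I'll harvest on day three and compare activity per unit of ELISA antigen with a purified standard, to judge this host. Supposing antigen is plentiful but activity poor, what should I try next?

Longer culture is tempting, but it could be my version of warming the brain: three days of accumulation are also three days of exposure. In mammalian cultures, hydrogen peroxide from cells and lit medium irreversibly inactivates secreted myeloperoxidase, by a line-dependent amount, leaving antigen detectable. If insect cultures do likewise, I might abandon a capable host.

Ice would stop production, so I'd test catalase instead, titrating from 0.5 µM in darkened flasks beside catalase-free ones. I'd renew the medium daily and add 50 nM catalase at collection. Before assaying, I'd immunocapture the enzyme and wash off the catalase, which destroys the assay's peroxide. If my suspicion is right, protected samples should move towards the standard.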